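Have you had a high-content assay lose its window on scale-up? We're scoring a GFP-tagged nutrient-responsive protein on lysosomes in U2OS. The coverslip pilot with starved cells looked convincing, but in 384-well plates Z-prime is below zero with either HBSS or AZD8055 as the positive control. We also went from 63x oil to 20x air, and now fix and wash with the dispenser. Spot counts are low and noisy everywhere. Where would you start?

I'd start with the optics. Low counts everywhere suggest that the 20x air objective is missing dim lysosomal spots. Image your pilot coverslips at 20x and some plate wells at high NA, if the plate bottom allows. If the pilot loses its window, detection is at fault, and if the plate looks flat at high NA, treatment or fixation is too.

- For detection, use 40x or 60x water, confocal if available, and check the focus offset. Score GFP within a LAMP1 mask relative to nearby cytoplasm, which may even rescue 20x.
- Starvation may be incomplete, because dispensers and washers leave medium behind. With 10 µl remaining, one 50 µl addition still leaves about 17%. Do three or four exchanges and compare with hand-washed wells.
- AZD8055 may not be a positive control for your protein. Starvation releases mTORC1 from lysosomes, whereas mTOR inhibitors can trap it there, possibly excluding some other Rag-dependent proteins. Yours could move either way, so test the drug against DMSO and HBSS on coverslips, costaining for mTOR.
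- Dispensing may strip cells, and washing before fixation can disturb recruitment. Check nuclear counts, dispense slowly against the wall and add concentrated PFA directly to 4%.

Then recalculate Z-prime with at least 16 wells each of freshly fed and starved cells. If it stays below about 0.3, fall back to 96-well plates, where medium exchange is easier.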